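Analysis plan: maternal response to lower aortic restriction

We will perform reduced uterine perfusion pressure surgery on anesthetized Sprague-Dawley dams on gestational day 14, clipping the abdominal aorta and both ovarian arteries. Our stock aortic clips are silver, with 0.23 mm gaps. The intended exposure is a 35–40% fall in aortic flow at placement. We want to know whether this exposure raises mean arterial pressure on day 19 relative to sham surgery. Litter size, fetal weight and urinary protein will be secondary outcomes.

The aortic gap will be chosen by measurement before enrollment. Our stock clip reduces downstream flow by about 85% in the first minutes in this preparation, so it would deliver a much more severe exposure than intended, to the hindquarters as well as the uterus.

1. We will first try a gap of about 0.43 mm in a few pilot dams. This value rests on practical experience, so the readings will determine the final size.

2. With anesthesia held steady, a probe below the clip site will record aortic flow for ten minutes before and five minutes after clipping. Ovarian clips will be placed as in the main study.

3. Pilot shams will undergo identical dissection and receive a clip on fat. Their flow should remain stable. If it drifts, we will correct the preparation before judging any gap.

4. For each dam, percentage reduction will equal 100 × (1 − mean flow after clipping/mean baseline flow).

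5. We will keep a gap that gives close to 35–40%. A larger reduction will prompt a wider gap, and a smaller reduction a narrower one. These recordings establish how deep the initial restriction is, and we will draw no conclusion from them about its mechanism.

6. Main-study dams will be randomized to the chosen clip or sham surgery. The primary estimate will be the difference in day 19 mean arterial pressure, with a 95% confidence interval. Hypertension will not be an inclusion criterion, because a wider clip may not produce it.

7. Secondary outcomes will be analyzed with the dam as the unit, without presuming proteinuria or fetal growth restriction.

8. Flow may partly recover over hours or days. Any claim of a sustained reduction will require comparing flow with shams on day 19 and choosing the gap on that basis.

We will report the final gap and define the exposure as the measured reduction at placement.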